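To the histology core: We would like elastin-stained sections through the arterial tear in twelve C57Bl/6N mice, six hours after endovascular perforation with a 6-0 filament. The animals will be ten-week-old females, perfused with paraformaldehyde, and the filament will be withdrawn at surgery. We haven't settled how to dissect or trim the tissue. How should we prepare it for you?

Reply: The dissection needs most thought, because you are after a tiny hole made out of sight by something pushed along a curved route. Where a passage turns abruptly, a fairly rigid tip may carry straight on, so the hole can lie well short of the intended target.

In your strain, the internal carotid turns by roughly 55° just after entering the skull. That is probably why most punctures appear in its proximal intracranial part, although diagrams put them at the bifurcation. If you lift out the brain and send us whatever artery comes with it, the tear may stay behind, and no amount of sectioning will recover it.

First map the exit in a few freshly euthanized mice. Advance your filament about 2 mm beyond resistance, leave it there, and trace it from the carotid canal as you ease the brain away.

For the twelve study animals, cut the artery flush with the canal's inner opening, under direct vision. Since the site varies between mice, make the other cut beyond the bifurcation, keeping a middle cerebral stump and the proximal anterior cerebral artery. Mark the proximal end, and we will section from there, looking for a breach with intact vessel on both sides. These landmarks haven't been validated histologically, so keep each skull base. We will need its stump if the breach is missing or touches the cut edge.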